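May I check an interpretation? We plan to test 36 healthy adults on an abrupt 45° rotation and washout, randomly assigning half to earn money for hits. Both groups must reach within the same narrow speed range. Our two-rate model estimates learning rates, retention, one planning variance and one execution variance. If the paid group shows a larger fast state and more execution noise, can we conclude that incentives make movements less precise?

The usual objection is that paid people move faster, but your speed range takes care of that.

I would look instead at a property held constant while the system changes state. If it actually shifts, a fit will misreport something else to make the totals agree. Biochemists can undercount a protein's radicals this way: a binding partner dims their absorbance, possibly by shielding, and a fit using the unbound spectrum reads that as fewer radicals.

Your fixed spectrum is the planning variance, and your miscounted quantity is execution noise. The group with the larger fast state could suffer the larger bias, so payment might seem to impair execution without affecting it at all.

In this task, planning noise appears to grow with the fast state's magnitude. Omitting that growth overstates execution variance and can leave average fast planning variance several times too small. Refit everyone with fast planning variance s² + κ²x_f², where x_f is the fast state. Fit a competitor too, with κ = 0 and execution variance σ² + λ²(previous error)².

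Residual lag-one autocovariance separates these more clearly than AIC. Subtract each person's noise-free trajectory, use windows of about 21 trials, and compare group averages with matching simulations. Planning fluctuations linger and lift the curve, whereas execution errors prompt reversals and depress it. Claim an incentive effect on execution only if it survives in the model that matches.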